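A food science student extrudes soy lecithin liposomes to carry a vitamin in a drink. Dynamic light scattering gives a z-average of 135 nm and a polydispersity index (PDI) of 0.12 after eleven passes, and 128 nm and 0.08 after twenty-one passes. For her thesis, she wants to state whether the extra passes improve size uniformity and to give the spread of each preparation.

Question 1. Most people would first declare 0.08 narrower and quote √0.08, or 28%, as its spread. Why is that unsafe?

PDI is extracted from a slight bend in an intensity-weighted decay. A few aggregates raise it, while small particles hardly count. A low value therefore cannot certify uniformity, close values can be misordered, and no fixed factor converts √PDI into the real spread.

Question 2. What should she measure?

She should check both preparations by cryogenic transmission electron microscopy for other shapes and multiple bilayers. She should then record small-angle X-ray scattering to below q ≈ π/R, with R the mid-membrane radius, fit a vesicle model allowing for instrumental smearing, and compare the radius standard deviations divided by their means. The model must suit lipid bilayers, and multilamellar liposomes need a different one. Width benchmarks from polymer vesicles may not transfer, so she should check the fits against her micrographs.

Question 3. What if X-rays are unavailable?

She can size several hundred vesicles per preparation in the cryogenic images. Failing that, she should give z-average and PDI and say that any improvement remains unestablished.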